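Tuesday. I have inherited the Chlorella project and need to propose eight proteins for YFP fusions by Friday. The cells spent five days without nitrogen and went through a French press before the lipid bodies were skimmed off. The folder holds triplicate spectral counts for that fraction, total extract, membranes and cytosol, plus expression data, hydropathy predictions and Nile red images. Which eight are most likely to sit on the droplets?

My instinct is to benchmark enrichment on the known coat protein, but after such rough breakage it could be unenriched everywhere in perfectly usable material. I'll just check that it is plentiful and the droplets are whole.

Then I'll divide counts by length, normalize to each sample's summed quotients, and average. The highest reproducible entries, minus obvious contaminants, earn places on abundance alone, including a few unenriched ones. I won't promote faint proteins for being induced or drop strong ones for lacking anchors. Support for this ranking is slim, so colocalization with Nile red will decide.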